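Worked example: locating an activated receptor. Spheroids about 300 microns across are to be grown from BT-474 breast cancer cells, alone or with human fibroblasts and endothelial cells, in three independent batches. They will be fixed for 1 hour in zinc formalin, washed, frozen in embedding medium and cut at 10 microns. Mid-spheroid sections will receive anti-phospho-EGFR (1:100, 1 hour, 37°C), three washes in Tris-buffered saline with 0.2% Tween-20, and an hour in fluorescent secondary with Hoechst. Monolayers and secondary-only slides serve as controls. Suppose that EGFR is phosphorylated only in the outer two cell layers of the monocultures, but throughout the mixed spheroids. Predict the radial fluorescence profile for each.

The monocultures should show a bright rim and a dim core. Moving inward, phospho-EGFR fluorescence will be high for roughly the first 20–30 microns, then fall towards background and stay low to the centre, about 150 microns from the surface. The mixed spheroids should show signal across the whole radius, giving a broadly flat, elevated profile with local variation where cell types differ in EGFR content.

These profiles follow because the antibody marks phosphorylated receptor wherever it is exposed in the section. A bright rim might suggest that the reagents simply failed to reach the interior, as can happen when intact spheroids are stained. Here, however, sectioning comes first. Core and rim lie equally exposed on the cut face, and the antibody has at most 10 microns to cross in either place. Fixative does have to enter the intact spheroid, but formaldehyde diffuses across 150 microns in minutes, well within the hour allowed. The similarly sized mixed spheroids also receive the same treatment, so their central staining would show that the procedure can preserve and label interior phospho-EGFR.

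Hoechst will show nuclei within the dim monoculture core, and the secondary-only slides set the background level. The contrast between the profiles therefore reflects where the receptor is activated: at the periphery in monocultures and throughout the mixed spheroids.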